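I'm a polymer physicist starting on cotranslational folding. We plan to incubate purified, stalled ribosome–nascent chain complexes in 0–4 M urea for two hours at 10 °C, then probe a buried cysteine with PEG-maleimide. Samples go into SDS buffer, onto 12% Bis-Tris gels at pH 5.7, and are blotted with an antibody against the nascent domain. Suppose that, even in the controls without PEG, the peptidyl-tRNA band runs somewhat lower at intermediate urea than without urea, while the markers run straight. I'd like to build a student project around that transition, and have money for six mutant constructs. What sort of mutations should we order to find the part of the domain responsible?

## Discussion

Before choosing residues, I would ask what this band can remember about the incubation. SDS normally erases a domain's conformation, so a mobility difference that survives it, without PEG, suggests a covalent change. The band also contains roughly 25 kDa of tRNA, and your antibody cannot tell you whether that part is intact.

Straight markers argue against general gel distortion, and a direct effect of loaded urea should grow steadily with concentration. Carbamylation should be slight in two hours at 10 °C. The acidic gel protects the peptidyl-tRNA ester, and breaking that bond would produce a large jump to free peptide anyway. Proteolysis or an internal disulfide remains possible, although the latter needs a second cysteine and should disappear on reduction.

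That leaves the RNA. Purified ribosomes can carry ribonucleases, and E. coli ribosomes in particular can retain RNase I in a latent state. Moderate urea can loosen the ribosome, exposing the tRNA and freeing nuclease that is still active, while higher concentrations may inhibit the enzyme. A peptide attached to a shortened tRNA would run somewhat faster and still blot normally. This could imitate a folding transition, and your controls without PEG would not distinguish the two.

I think tRNA cleavage is the most likely explanation, though I cannot identify the nuclease from this gel. I would order no mutants yet, because the responsible part probably lies outside the domain. Instead, repeat the titration and digest half of each sample thoroughly with RNase A before loading, using a gel that resolves the released peptide. If the peptides migrate identically while the undigested samples still shift, the change is in the tRNA. In that case, read PEGylation from the digested samples and save the six constructs for a transition seen there, bearing in mind that the ribosome may no longer be intact at those urea concentrations.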